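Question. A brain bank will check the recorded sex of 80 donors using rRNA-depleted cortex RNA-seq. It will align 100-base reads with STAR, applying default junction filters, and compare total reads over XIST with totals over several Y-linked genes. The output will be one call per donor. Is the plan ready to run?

Model answer. The plan lets a gap-tolerant search loose on repetitive input, where jumping between similar neighbours can outscore an honest mismatch. STAR invents introns this way, especially in depleted brain libraries, and they can survive motif, overhang and recurrence checks. A splicing study would need to screen them by flank similarity and copy number.

Some will doubtless arise here, but the bank uses only gene totals. False splitting misplaces only a small share of reads, those from repeats, which barely changes these totals. It cannot create abundant XIST RNA in a male or expression of several Y-linked genes in a female. The calls are unaffected, and the plan can run as written.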